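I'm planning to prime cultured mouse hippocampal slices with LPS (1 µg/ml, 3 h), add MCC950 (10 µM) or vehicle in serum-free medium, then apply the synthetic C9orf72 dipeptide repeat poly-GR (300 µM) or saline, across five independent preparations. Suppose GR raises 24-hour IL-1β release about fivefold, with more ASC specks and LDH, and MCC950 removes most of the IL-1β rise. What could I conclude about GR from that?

My first question is whether any synthetic peptide at 300 µM would do this, since saline doesn't control for peptide load. To explain the result, that load would have to injure tissue or activate inflammasomes regardless of sequence. Soluble peptides don't generally do that, and the osmotic contribution, including counterions, is only a few to perhaps ten milliosmoles against roughly 300. GR's dense positive charge could well damage membranes, but that would be a mechanism of GR action, even if other arginine-rich peptides share it.

I also wonder whether dying cells simply spill pro-IL-1β, given the LDH rise. Passive leakage would have to supply most of the signal, which fits poorly with both the extra ASC specks and the suppression by MCC950. Those point to inflammasome assembly and NLRP3-dependent release.

I would conclude that extracellular poly-GR at this dose activates the NLRP3 inflammasome in LPS-primed hippocampal slices, driving most of the extra IL-1β release, probably from microglia, alongside cell damage. Activation could be indirect, through membrane injury and potassium efflux, and I would call the damage NLRP3-dependent only if MCC950 also lowers LDH. Claiming that the effect is unique to GR would need comparison peptides, and the experiment doesn't establish that endogenous GR does this in patients.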